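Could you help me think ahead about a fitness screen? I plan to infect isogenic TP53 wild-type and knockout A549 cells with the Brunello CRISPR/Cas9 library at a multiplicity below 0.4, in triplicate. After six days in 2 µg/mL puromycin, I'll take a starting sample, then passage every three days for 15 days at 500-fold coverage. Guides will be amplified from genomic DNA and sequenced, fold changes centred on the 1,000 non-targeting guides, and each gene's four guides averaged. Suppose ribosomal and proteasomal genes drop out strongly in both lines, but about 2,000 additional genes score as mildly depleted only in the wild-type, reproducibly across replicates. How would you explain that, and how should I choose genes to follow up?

Your final number mixes the effect of losing a gene with the effect of cutting DNA. A targeting guide makes a break, which in wild-type A549 activates p53 and p21, so some cells pause or arrest and contribute fewer guide copies at harvest. Non-targeting guides escape this cost, and knockout cells pay much less of it. Centring on non-targeting guides therefore shifts nearly all targeting guides downwards in the wild-type. Averaging and replication preserve that shift, while ribosomal and proteasomal dropout only shows that editing works.

Could the cost be over before your starting sample? Some will be, but editing commonly continues beyond day six, and arrest can persist. Losing just 3% of growth per doubling over roughly 15 doublings gives about −0.65 in log2 fold change, enough to push many neutral genes past a mild cutoff. Efficient, promiscuous or amplified-locus guides will suffer most.

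Most of your 2,000 genes therefore probably reflect p53-dependent cutting toxicity. Check whether guides against genes unexpressed in A549 also fall below the non-targeting guides, mainly in the wild-type. If so, recentre each line on those cutting controls, use their spread as the null, correct for copy number and remove multi-site guides. Follow up expressed genes that retain a genotype difference with at least three concordant guides, using MDM2 as a positive control for real p53-dependent fitness. Validate in competition against safe-locus cutting guides, then by cDNA rescue or CRISPRi, which makes no break.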